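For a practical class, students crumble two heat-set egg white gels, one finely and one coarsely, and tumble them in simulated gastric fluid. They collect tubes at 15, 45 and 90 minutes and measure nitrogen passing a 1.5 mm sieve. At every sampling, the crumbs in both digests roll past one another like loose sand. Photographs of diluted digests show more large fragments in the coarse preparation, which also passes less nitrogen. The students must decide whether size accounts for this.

Question 1. When would photographs of diluted digest mislead, and do they here?

Answer. They mislead when a sticky mince, such as whey gel set at pH 3, forms clumps that outlast gentle mixing. The sieve holds back whole clumps, whereas dilution separates them before the camera sees them. Such digests must be photographed undisturbed first. Here, however, the crumbs roll freely past one another in their own fluid at every sampling. They reach the sieve individually, so the diluted photographs show the relevant size and the usual procedure is right.

Question 2. How should the students obtain size and passage?

Answer. They should use separate tubes for imaging and sieving at each time. They dilute the imaging sample, spread it until the crumbs lie apart, and photograph it beside a ruler. For each crumb they calculate d = 2√(area/π), then report the area-weighted median and the share of total area in crumbs larger than 1.5 mm.

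They pour the other tube over the sieve and give it a small rinse that is identical for all samples. Aliquots are weighed promptly, because evaporation concentrates nitrogen. Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Finally, they plot passage against the oversized share, showing the replicates.

Question 3. What may they conclude?

Answer. The straightforward reading holds. The coarse preparation contains more fragments too large for the openings, which is consistent with its lower passage. They should not expect exact numerical agreement, because projected area is not mass and dissolved protein passes without appearing in a photograph. To say anything about the rate of proteolysis, they also need free amino groups and a record of digest pH, since rising pH suppresses pepsin. An additional set of undiluted images is unnecessary for these crumbs.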